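In substantia nigra slices from adult mice with Munc13 release proteins knocked out in dopamine neurons, the α2 adrenergic agonist UK14,304 reversibly removes about half of the electrically evoked D2 dopamine receptor current, versus about a sixth in controls. This current is a standard readout of local dopamine release. Mutants start with much less but lose a similar absolute amount, so the usual mutant-to-control ratio hides how much of the surviving response is α2-sensitive.

The likely explanation is that the electrode also stimulates norepinephrine axons, which keep one Munc13 form, Munc13-1, and are suppressed by the drug. If so, the usual ratio overestimates surviving release from dopamine neurons. Alternatively, the drug may act on dopamine neurons themselves, inhibiting weak release more easily.

Before interpreting a small residual current, check several cells per genotype, which adds about 16 minutes each.

1. Block AMPA, NMDA, GABA-A and GABA-B receptors, and hold a dopamine neuron at −55 mV. Stimulate once per minute with five pulses at 40 Hz and 250 µA, and average three stable baseline peaks.
2. Apply 1 µM UK14,304 for eight minutes and average three steady peaks.
3. Switch to the α2 antagonist idazoxan at 1 µM for eight minutes and average three more.

If nothing drops, keep the ordinary ratio. If the drop does not reverse, suspect a deteriorating recording and run a vehicle control. If it reverses, report both baseline and drug-resistant amplitudes, and call the difference α2-sensitive.

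The first summary to try is then 100 × mean mutant amplitude / mean control amplitude, both measured in UK14,304. Average within mice first and bootstrap mice for confidence intervals. Show it beside the ordinary ratio, since it isn't established as a better measure of dopamine neuron release. Before assigning the lost current to norepinephrine axons, show that removing them abolishes the drug effect, or at least that the drug spares currents evoked selectively from dopamine neurons.

Whether the effect extends to other mutants, lesions, stimulus settings, rats or the neighboring ventral tegmental area isn't established. The same goes for D2-based fluorescent sensors, although they do respond to norepinephrine. Run the check in these cases instead of borrowing these fractions.

The usual approach is right for comparing responses to bath-applied dopamine, because these don't depend on evoked release. It also suffices for showing that Munc13 deletion strongly impairs evoked transmission, since roughly 70% of the current disappears whatever supplies the rest. If your conclusion depends on the size or source of what remains, run the drug sequence in both genotypes.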